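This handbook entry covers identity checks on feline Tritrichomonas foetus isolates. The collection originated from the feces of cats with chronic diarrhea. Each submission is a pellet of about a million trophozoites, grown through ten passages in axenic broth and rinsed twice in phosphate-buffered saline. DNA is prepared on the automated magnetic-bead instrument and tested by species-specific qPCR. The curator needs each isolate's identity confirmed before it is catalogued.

Use the standard extraction. Inhibition is a concern when cat stool itself enters the instrument, because fecal substances carry through and delay amplification. That situation can justify a chloroform:methanol wash before lysis. These pellets come from repeatedly passaged, rinsed cultures, so no stool remains for such a wash to clean up.

1. Remove the remaining saline without disturbing the pellet, so that the lysis buffer is not diluted.
2. Add lysis buffer directly and run the kit's cultured-cell program. Trophozoites lyse readily, and solvent pretreatment would only add handling and hazardous waste.
3. Process an extraction blank alongside the isolates, because concentrated cultures can easily contaminate neighboring wells.
4. Bring the DNA into the assay's validated input range, since excess template can distort amplification curves.
5. Run the qPCR with reference DNA and a no-template control, to show that the reagents work and are clean.
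6. Confirm the identity when the isolate amplifies as expected and the controls pass. If it fails, repeat the test and review the culture's labeling before cataloguing it.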